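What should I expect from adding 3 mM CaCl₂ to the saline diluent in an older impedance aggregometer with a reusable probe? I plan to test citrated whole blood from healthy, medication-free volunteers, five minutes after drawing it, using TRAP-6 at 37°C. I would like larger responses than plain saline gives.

Best answer: Antiplatelet drugs are the usual worry, but your volunteers take none. Notice instead that both options will be judged at one early moment. When alternatives reach their best at different times, the clock can pick the winner. In cell fusion assays, a truncated receptor rescued by a peptide is underrated on the intact receptor's schedule, probably because it assembles slowly.

Here calcium may be the late performer, so you could reject a diluent that would serve well later.

In multiple electrode instruments, calcium raises TRAP responses in rested citrated blood. At five minutes, though, its response is about 30% depressed, while plain saline's is full and apparently higher. The cause is unknown, so for your instrument this is only a suspicion.

To settle it, run several donors' blood in both diluents at five and 30 minutes, and compare paired differences. If the pattern carries over, use plain 154 mM NaCl immediately and reserve calcium for rested samples.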